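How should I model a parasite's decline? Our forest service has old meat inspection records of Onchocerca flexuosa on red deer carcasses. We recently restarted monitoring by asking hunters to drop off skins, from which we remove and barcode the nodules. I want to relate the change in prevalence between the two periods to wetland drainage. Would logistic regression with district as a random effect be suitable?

Your switch from carcasses to skins could create the entire decline. O. flexuosa nodules mainly stay behind in the back-muscle fascia, whereas O. jakutensis nodules follow the skin. Regression cannot separate that change from a change over time.

Arrange to see deer as they are skinned, whether or not they look infected. Check each skin and its untrimmed carcass, including the fascia from shoulders to sacrum and the thighs, and identify worms from both. Compare the new carcass findings with the old ones, allowing for differences in inspection effort. Skins alone cannot establish that O. flexuosa has become scarce.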